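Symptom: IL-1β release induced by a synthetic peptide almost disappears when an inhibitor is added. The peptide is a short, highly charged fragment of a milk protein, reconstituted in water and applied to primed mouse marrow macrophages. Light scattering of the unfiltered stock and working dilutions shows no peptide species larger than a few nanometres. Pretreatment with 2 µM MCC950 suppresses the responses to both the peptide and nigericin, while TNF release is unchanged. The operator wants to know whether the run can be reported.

The first instinct is to accept the run as evidence that the response involves NLRP3. Do so in this case.

Cause to consider: This pattern can mislead when a poorly soluble peptide, such as candidalysin, is reconstituted in water. Micrometre-sized clumps may remain, lowering apparent potency and activating NLRP3 after phagocytosis. The remedy then is to start again from powder in neat DMSO. Not every laboratory sees the same behaviour, so judge by measurements of your own preparation.

Assessment: Light scattering is very sensitive to large particles, and none appear in the unfiltered material that the cells receive. Water is a suitable solvent for this peptide, and changing it would solve nothing.

Action: Retain the stock and the doses. The nigericin result shows that the inhibitor worked, and preserved TNF argues against general suppression of the cells. Complete the normal independent repeats, measure LDH and confirm the 17-kDa form of IL-1β on a blot. Report the response as sensitive to MCC950, and use NLRP3-deficient cells if genetic confirmation is needed.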